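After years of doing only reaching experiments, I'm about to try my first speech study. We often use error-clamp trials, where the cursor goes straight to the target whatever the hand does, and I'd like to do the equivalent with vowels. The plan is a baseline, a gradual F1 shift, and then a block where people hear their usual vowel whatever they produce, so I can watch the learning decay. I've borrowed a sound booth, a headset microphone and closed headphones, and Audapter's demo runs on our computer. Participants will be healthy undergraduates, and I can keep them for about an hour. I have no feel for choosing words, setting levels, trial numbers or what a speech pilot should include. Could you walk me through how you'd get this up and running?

Get a plain F1 shift working first, then add the clamp. Audapter's standard shift won't hold formants fixed, so you'll need a suitable perturbation field or a version with clamping. Ask Ben Parrell and Carrie Niziolek's lab about theirs. Unlike a cursor clamp, it relies on imperfect tracking and filtering, so perhaps half the natural variation may remain. Treat it as partial until you've measured yours.

- Use "bed", "head" and "Ted", spoken for about 400 ms every four seconds.

- Place the microphone about 5 cm from the mouth corner. Calibrate feedback to roughly 80 dB SPL, with speech-shaped noise near 60, and turn direct monitoring off.

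- Run 30 practice trials to tune LPC order, then 90 baseline, 60 ramp, 90 hold, 120 clamp and 30 washout trials, with brief breaks away from transitions.

- Ramp F1 up by about 125 mels. Expect speakers to lower theirs by perhaps a quarter of that, with some not adapting.

- Clamp F1 and F2 to each person's median baseline trajectory for that word, since flat formants can sound artificial.

Pilot five or six people, checking for smooth tracking, measured delay under about 30 ms, and heard formants near target when they deliberately say "bid" or "bad" under the clamp. Ask what they noticed. Test ordinary repetitions too, tracking microphone and headphone recordings offline, since logs show only requested shifts. Divide mean heard distance from the baseline median by mean produced distance, early and mid-vowel: 0 is a perfect clamp, and unshifted trials should give about 1. Check that heard F1 centres on baseline after adaptation.

Then plan on roughly 20 per group, including one returned to normal feedback for comparison. Measure early in the vowel, before online corrections. Bone conduction and somatosensation remain unclamped, and some headphone error may survive, so decay may reflect correction as well as forgetting.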